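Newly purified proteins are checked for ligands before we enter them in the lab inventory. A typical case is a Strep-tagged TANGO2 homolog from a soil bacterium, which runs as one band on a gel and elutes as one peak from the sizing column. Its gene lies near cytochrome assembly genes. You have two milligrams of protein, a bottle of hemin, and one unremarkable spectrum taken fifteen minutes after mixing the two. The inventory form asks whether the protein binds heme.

Unremarkable spectra arise both when a protein cannot bind heme and when it has not yet had the chance. Hemin contains ferric iron, and a TANGO2 homolog may need more than four hours to develop a Soret peak with it. Dithiothreitol (DTT) can make the peak earlier and stronger. Settle time and redox conditions first, since a hurried titration would miss binding too.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, 150 mM NaCl. Keep to Strep-tagged or untagged material, because His-tags can coordinate heme.
2. Split the sample, give one half 5 mM fresh DTT, and add 10 µM hemin, freshly dissolved in DMSO, to both. This pairing reveals any dependence on reductant.
3. Start hemin-only and protein-only tubes for each condition simultaneously, because DTT in air can change or destroy heme.
4. Hold everything at 20 °C in darkness to limit light damage. Scan 300–600 nm at once, at 30 minutes, and hourly for six hours. Finish the series even if early traces show nothing.
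5. Buffer-correct the spectra and subtract both controls to isolate the interaction. The plateau near 412 nm sets your incubation time.
6. Incubate separate tubes containing 0–30 µM hemin for that time under the better condition, so that all develop equally. Saturation around 10 µM suggests one heme per protein.
7. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), which allows for ligand depletion. P is total protein, H is total heme, and S = P + H + Kd. Record Kd as apparent.
8. Test specificity with an identically incubated nonbinding protein, and confirm by tryptophan quenching corrected for heme absorbance.
9. Try anaerobic sodium dithionite if DTT fails or oxidation state matters, since DTT may also reduce cysteines or coordinate iron.

The timing rests largely on one bacterial protein, so trust your own time course. Until it is complete, enter "no peak at fifteen minutes; slow or reductant-dependent binding untested." Even a positive result does not establish trafficking in cells.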